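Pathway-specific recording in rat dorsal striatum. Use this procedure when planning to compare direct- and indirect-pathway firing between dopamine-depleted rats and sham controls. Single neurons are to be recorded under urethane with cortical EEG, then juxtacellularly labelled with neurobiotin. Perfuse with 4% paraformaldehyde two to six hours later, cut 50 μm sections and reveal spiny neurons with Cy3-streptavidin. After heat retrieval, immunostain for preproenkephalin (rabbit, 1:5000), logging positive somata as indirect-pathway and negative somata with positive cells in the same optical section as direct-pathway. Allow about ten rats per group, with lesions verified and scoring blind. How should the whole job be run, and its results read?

If I imagine this ending wrongly despite verified lesions and blind scoring, I first suspect the negative call. An indirect-pathway neuron that failed to stain would be logged as direct-pathway. Dopamine depletion raises enkephalin expression, so such misses could be commoner in shams and distort the comparison.

How likely is that? Preproenkephalin is a well-established somatic marker that separates the two dorsal striatal populations with little overlap. Heat retrieval improves detection, and requiring positive neighbours in the same optical section controls for antibody penetration and local staining failure. Those neighbours can't exclude a uniquely faint cell, but a substantial fraction would have to be missed to manufacture or reverse a large firing difference. I expect occasional errors that slightly blur the groups. Finding that roughly half of the surrounding spiny neurons are positive in both groups would be reassuring.

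The staining also can't reveal neurons that were never recorded. Many spiny neurons are silent under urethane, so searching by spikes favours active cells and may understate any suppression. That limits the conclusion to spontaneously active neurons, but doesn't undermine their identification.

I would run the procedure as planned. I'd verify lesions, use the same search strategy and striatal territory in both groups, and record before labelling, separating slow-wave from activated EEG epochs. Labelled cells should be spaced widely enough to match each to its recording. After perfusion, I'd confirm spiny dendrites, stain both groups together and score blind, excluding ambiguous somata and negatives without positive neighbours. I'd then read positive cells as indirect-pathway and qualifying negatives as direct-pathway, comparing rate, pattern and EEG phase locking within each brain state, with neurons nested within rats. Differences can be reported as pathway-specific effects of depletion under urethane, most likely including increased indirect-pathway firing.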